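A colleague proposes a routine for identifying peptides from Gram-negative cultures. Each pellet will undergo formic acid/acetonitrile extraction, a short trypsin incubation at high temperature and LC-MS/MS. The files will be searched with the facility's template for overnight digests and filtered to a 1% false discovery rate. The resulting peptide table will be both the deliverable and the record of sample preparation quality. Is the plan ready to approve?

The search needs revising first. If the template allows the customary two missed cleavages, it excludes the many peptides that keep three to five sites after this kind of preparation. A limit of five typically produces a list two to three times as long, because the recovered peptides more than repay the larger search space. Settling for three sacrifices roughly a third.

The table also cannot serve alone as the quality record. Sequences over the limit are never evaluated, so the strongest evidence of poor cutting would be absent from it.

I recommend starting at five and raising the mass ceiling to 6,000 Da, with length and charge settings that accommodate such peptides. Representative files should then be searched at two, three, four and five under otherwise identical conditions, including the false discovery rate. Tabulate the peptide counts, and add higher limits if there is no plateau.

That comparison also shows whether the gain carries over to this facility. It is established for E. coli, P. aeruginosa and S. enterica after a 15-minute, 56°C microwave digest in diluted guanidine, with Orbitrap spectra searched by MiCId against a large multispecies database. Other combinations remain open, and proportional gains in proteins or organism calls should not be promised.

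For the quality record, add a neutral-mass histogram of all fragmented precursors, including those without a match. A much heavier share beyond 3,000 Da than in an overnight digest is suggestive of incomplete cleavage, though not conclusive. A normal mean charge of about 3+ offers no reassurance.

If the higher limits add many peptides, cleavage is incomplete and the digest should be revisited. A longer incubation, for example 60 minutes at 50°C, is the first candidate. It has not been shown to help, so test it alongside the existing method.

Approve the plan with these changes, adopting the higher limit if counts rise substantially and retaining two if they do not.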